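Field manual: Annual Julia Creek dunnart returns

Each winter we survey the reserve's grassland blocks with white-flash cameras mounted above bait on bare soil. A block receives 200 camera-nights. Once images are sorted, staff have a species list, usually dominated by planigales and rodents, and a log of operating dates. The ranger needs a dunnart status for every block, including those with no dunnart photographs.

1. Obtain this species' detection rate with our setup on occupied blocks, because bycatch and success with relatives cannot validate a blank. Expect cameras to achieve roughly a tenth of the box-trap rate. Labs disagree, so verify this locally by alternating methods, withdrawing camera bait during trapping.

2. Set p to independent detections per working trap-night. Separate events by ten minutes to avoid counting visits twice.

3. Compute the detection chance, P = 1 − (1 − p)^n. At roughly one event per 2,000 camera-nights, our 200 would miss an occupied block nine times in ten.

4. Repeat with Poisson limits and uncertain images, since small counts give unstable rates.

5. Enter P with each blank and label low values "inconclusive", because they demonstrate neither absence nor rarity.

6. Follow up with 100 box traps, 50 m apart, for seven cool, dry-season nights, using peanut butter and bacon. Cover several sites and sessions, because patchiness makes P optimistic.

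7. Reconsider during rat plagues, when limited evidence suggests that full traps can make cameras the better choice.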